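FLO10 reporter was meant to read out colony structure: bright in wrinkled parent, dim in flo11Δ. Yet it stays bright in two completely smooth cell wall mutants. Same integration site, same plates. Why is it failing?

The reporter is probably working, but FLO10 promoter activity reflects signaling rather than structure itself. Deleting FLO11 can repress FLO10 and regulators such as TEC1, probably through feedback, while smoothness alone can change expression very little. So your dim control likely reflects Flo11 loss. Wall mutants can be unable to wrinkle while that signaling stays on, and wall stress may even stimulate it.

Measure FLO11, native FLO10 and reporter mRNA by qPCR in all four strains, and image untagged mutants alongside:

- If FLO10 and reporter transcripts stay high, expression is uncoupled from shape, and near-parental FLO11 would fit the feedback explanation. Deleting TEC1 or SLT2, where viable, tests filamentation versus wall integrity signaling.
- If both are low, suspect persistent fluorescent protein and use a destabilized version.
- If only reporter mRNA is high, check for tandem integration.
- If untagged mutants glow, dead cells are probably autofluorescing, so add a viability stain.

For scoring structure, use colony photographs at a fixed age, and validate any replacement reporter against these two mutants.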